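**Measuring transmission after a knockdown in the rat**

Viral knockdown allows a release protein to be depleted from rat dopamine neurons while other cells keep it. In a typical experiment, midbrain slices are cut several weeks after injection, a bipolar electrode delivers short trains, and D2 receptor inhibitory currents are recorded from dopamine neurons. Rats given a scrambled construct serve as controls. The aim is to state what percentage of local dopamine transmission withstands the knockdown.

Dividing raw amplitudes overstates this percentage, because the electrode also excites norepinephrine axons, which escape the knockdown and activate the same receptors. Their input is minor in controls but can supply about half of a small residual. That estimate comes from limited mouse evidence, so measure it in your rats.

In both groups, record a baseline, suppress these axons with the α2 agonist UK14,304 (1 µM, about eight minutes), and average three steady peaks. Confirm recovery in 1 µM idazoxan to exclude rundown. Report 100 × knockdown mean / control mean, using the amplitudes recorded in UK14,304.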